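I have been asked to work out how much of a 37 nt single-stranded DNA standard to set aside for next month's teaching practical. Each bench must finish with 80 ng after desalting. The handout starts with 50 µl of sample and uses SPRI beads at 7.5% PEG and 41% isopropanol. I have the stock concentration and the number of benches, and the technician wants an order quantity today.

My order depends on recovery at this particular length. Although 41% isopropanol sounds generous, it captures only about a tenth of a 37-mer, so budgeting for half would leave everyone severalfold short. Half recovery takes about 48%, and 51% gives roughly four-fifths.

I will change the handout to 51%, which means 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol per sample. Each bench then needs about 80/0.8 = 100 ng. Before ordering, I will confirm that recovery with our beads by fluorometry.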